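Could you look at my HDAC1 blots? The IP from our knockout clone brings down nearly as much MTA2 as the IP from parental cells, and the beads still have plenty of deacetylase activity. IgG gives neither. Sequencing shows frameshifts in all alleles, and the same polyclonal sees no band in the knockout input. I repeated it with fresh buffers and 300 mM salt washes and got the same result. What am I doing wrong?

Probably nothing. My best bet is that your polyclonal also precipitates HDAC2, which is about 85% identical to HDAC1, sits in the same MTA2-containing NuRD complex and often rises when HDAC1 is lost. An antibody can be specific on a blot yet recognise the native paralogue, and NuRD survives 300 mM salt.

The possibilities, likeliest first, are these:

1. The antibody captures HDAC2. Blot the knockout IP with an HDAC2-specific monoclonal, using a different host species or a light-chain-specific secondary to avoid the heavy chain. Strong signal supports this, and losing MTA2 recovery after brief HDAC2 knockdown would strengthen the case. Switch to a knockout-validated antibody against the divergent HDAC1 C terminus.

2. The clone makes an altered HDAC1. Exon skipping or downstream initiation can bypass frameshifts, and IP can concentrate protein invisible in the input. Probe the knockout eluate with an antibody to another HDAC1 epitope, looking for smaller bands too. If you find one, use another clone or delete the catalytic region.

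3. The antibody recognises another NuRD subunit. This would also bring down HDAC2, and the fix is again a different antibody.

If the blots are ambiguous, send the knockout IP for mass spectrometry and examine peptides unique to each paralogue. Endogenous tagging is the fallback. Meanwhile, don't attribute the parental IP's activity to HDAC1 alone.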